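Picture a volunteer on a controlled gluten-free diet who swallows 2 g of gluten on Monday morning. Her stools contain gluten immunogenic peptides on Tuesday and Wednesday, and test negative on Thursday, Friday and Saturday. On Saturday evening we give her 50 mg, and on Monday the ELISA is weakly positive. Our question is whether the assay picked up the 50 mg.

We cannot tell. A gram-scale dose leaves in fits and starts, and can reappear after several blank days at just this sort of level. So count from both doses. Monday is about a day and a half after the small one, within its provisional three-day window. It is also seven days after the large one, whose window lasts at least eight. Write "indeterminate, possible carryover".

Next time, give the small dose first, or wait well beyond a week and require negative stools too. A fortnight is cautious, though untested.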